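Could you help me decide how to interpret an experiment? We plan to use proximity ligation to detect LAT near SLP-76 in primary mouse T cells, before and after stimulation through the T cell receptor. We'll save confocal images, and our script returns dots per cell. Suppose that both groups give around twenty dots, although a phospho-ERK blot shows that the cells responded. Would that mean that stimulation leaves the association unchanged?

No, the count alone wouldn't establish that. These proteins gather into microclusters, and signals too close to resolve register as one dot. For STIM1 and Orai1 in cultured cells, stimulation can enlarge dots without detectably adding to them, although results differ between labs and counts can rise too. For your pair this is a risk, which I would test as follows.

1. Prepare resting cells, cells given a stimulus known to bring the pair together, and controls with each primary antibody alone. Process them side by side, ideally from three independent preparations.

2. Give every sample the same amplification time and acquisition settings, and make sure that the brightest dots don't saturate the detector.

3. Outline the cells and run particle analysis in Fiji. Begin with a single threshold per experiment, no watershed and no narrow size or shape limits, since splitting and filtering could break up or remove large dots. These starting settings haven't been validated, so compare the outlines with the images.

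4. For every cell, record dot number, dot intensity and mean dot area, which is summed dot area divided by dot number. This needs no extra staining.

5. Move the threshold modestly up and down, and confirm that the conclusion holds.

6. Select the measure that distinguishes your resting and positive controls most reproducibly. If they perform alike, pick one now, before the main experiment.

7. If nothing responds, examine the stimulus, antibodies and saturation before calling the association unchanged. Your blot shows that the cells signalled, but it doesn't test the ligation assay.

If area or intensity rises reproducibly while the count stays near twenty, conclude that the proximity signal increased, without translating that into a number of complexes. Use that measure as your primary readout in the main experiment, and show the other two beside it.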